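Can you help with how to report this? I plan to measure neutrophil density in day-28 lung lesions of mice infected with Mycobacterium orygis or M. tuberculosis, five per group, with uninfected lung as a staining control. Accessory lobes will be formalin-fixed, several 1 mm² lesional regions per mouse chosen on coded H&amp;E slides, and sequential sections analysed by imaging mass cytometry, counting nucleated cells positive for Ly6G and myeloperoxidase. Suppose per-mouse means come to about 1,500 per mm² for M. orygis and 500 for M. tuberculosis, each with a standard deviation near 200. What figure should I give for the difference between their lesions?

Your means differ by 1,000 cells per mm². With five mice per group and standard deviations near 200, the standard error of that difference is about 126, giving a 95% confidence interval of roughly 700 to 1,300.

One concern is that regions chosen for visible pathology will not represent the whole section. That would matter greatly for a claim about total lung neutrophils, but you are asking about lesions, so lesional tissue is the right thing to sample. Selection would have to favour neutrophil-rich cores in one group and margins in the other, or include very different amounts of normal lung, to manufacture a threefold gap. With coded slides and the same selection rule for both groups, that is unlikely. If lesions are smaller than your fields, check that the density holds when you divide by outlined lesion area.

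I would also consider necrosis, because disintegrating neutrophils lose distinct nuclei and tightly packed cells can merge during segmentation. Both would tend to undercount the most neutrophil-rich lesions, so they would more likely narrow your difference than create it. At 1,500 per mm², neutrophils roughly 10 µm across occupy only about an eighth of the area, so crowding should be a local problem. Mention any necrotic areas separately, since your count describes identifiable cells.

I would report that day-28 M. orygis lesions contained about three times the neutrophil density of M. tuberculosis lesions: 1,500 ± 200 versus 500 ± 200 nucleated Ly6G-positive, myeloperoxidase-positive cells per mm² (mean ± SD, five mice per group), a difference of about 1,000 per mm² (95% CI roughly 700 to 1,300). State that this is density within sampled accessory-lobe lesions, and plot the individual mouse means.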